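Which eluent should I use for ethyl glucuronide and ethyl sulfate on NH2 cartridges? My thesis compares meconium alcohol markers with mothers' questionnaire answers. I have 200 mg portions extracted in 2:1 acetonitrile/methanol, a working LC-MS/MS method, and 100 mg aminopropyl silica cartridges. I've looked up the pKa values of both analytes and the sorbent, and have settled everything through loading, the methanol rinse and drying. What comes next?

Meconium extracts contain interferences that bind to aminopropyl silica alongside your analytes, and your pKa values cannot tell you where they will emerge. They follow both analytes into methanolic ammonia and follow EtG into 5% methanolic formic acid. You separate them by choosing the solvent and grading the acid.

Start with 1 mL of fresh ammonium hydroxide (25% stock) in **acetonitrile**, mixed 5:95. This gives you EtS, with EtG and the interferences still retained. Next, flush the interferences to waste with 1 mL of **1%** formic acid in methanol and 1 mL of plain methanol. After three minutes under vacuum, recover EtG in a new tube with 1 mL of **3%** formic acid in methanol.

Don't move the acid wash earlier, as it is only known to leave EtG behind after the ammonia step. Don't pool the eluates until they are dry, either, because the resulting salt suppresses ionization.

Validation is limited to one lab, so test all fractions from spiked meconium and cut back the wash if EtG leaks. Calibrate in matrix.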